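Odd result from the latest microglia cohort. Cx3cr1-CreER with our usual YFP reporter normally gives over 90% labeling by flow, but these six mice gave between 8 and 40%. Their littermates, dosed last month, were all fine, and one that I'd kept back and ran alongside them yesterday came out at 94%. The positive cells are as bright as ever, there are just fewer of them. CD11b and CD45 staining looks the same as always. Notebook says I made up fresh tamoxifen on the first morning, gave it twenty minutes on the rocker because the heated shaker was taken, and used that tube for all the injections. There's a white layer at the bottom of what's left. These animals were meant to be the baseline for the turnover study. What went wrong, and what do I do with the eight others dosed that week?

The tamoxifen almost certainly hadn't dissolved, so the mice were underdosed. Twenty minutes at room temperature is too short in oil, and the white layer is probably the missing drug. Varying amounts of suspended solid in each syringe would explain the spread. Recombination is all or none in each cell, hence fewer positives at normal brightness, and your 94% littermate clears the flow run.

Assume the other eight are partly labeled too, and don't use them as a baseline as they stand, because unlabeled residents would look like replacement cells. They should be rescuable:

1. Discard that tube. Make fresh tamoxifen at your usual concentration, typically 20 mg/ml in corn oil, shaking at 37°C in the dark for several hours or overnight. Check that it is clear before each use.

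2. Give the eight a full repeat course once their weights are stable and they have had at least a week's rest, provided your animal protocol covers it. Unrecombined cells can still switch.

3. Restart the clock from the last new injection, including your usual washout, typically four weeks, for labeled monocytes to be replaced.

4. Check microglia by flow in two of them before committing the rest, looking for your usual 90% or more. Blood YFP a few days after dosing can confirm exposure in each mouse, but won't give you microglial efficiency.

If the study needs a tightly matched age at labeling or identical tamoxifen exposure, or if these eight have already started a treatment that affects turnover, dose a fresh cohort and use them for pilots. Either way, exclude the six you've already run from the baseline, and check whether anyone else used that tube.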